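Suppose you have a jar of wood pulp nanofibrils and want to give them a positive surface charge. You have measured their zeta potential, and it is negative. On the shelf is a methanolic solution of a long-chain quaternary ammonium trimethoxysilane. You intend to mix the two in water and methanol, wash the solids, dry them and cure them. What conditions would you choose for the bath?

Most people choose pH 4, which stabilizes silanols, but here that can leave essentially no silane on the fibrils. Condensation is probably so slow that your wash removes the reagent before it ever sees the oven. Adding more will not save you. Instead, react at pH 8 for a day at room temperature, and then wash, dry and cure. You pay with some aggregates, but the charge survives washing. The evidence covers just one silane and fibril type, so rinse your own product in ethanol and confirm that its zeta potential is positive.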